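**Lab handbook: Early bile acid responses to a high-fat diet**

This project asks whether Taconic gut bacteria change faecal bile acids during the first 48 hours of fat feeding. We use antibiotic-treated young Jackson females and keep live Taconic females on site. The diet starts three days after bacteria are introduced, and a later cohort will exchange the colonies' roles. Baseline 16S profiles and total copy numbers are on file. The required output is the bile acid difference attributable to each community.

1. House each recipient with one Taconic female. This establishes a donor-like community in roughly a day. Gavage takes roughly a week, so bile acids would reflect an unfinished transfer.
2. Sequence pre-diet stool against both colonies and antibiotics-only controls. Require donor variants with few native ones, because total copies recover even without engraftment.
3. Match housing across groups, because remaining donors share the diet.
4. Pilot each direction for four weeks. Gavage can fail one way despite antibiotics, and co-housing is an unproven remedy.
5. Attribute bile acid differences to a community only after confirming its presence.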